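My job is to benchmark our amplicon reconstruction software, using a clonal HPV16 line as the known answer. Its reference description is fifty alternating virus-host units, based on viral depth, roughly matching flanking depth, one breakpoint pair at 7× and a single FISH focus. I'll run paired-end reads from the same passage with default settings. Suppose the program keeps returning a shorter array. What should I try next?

Before touching the settings, I notice that the known answer is itself an inference: everything counted was put into the only structure found. Searches that rely on joins favor structures with many joins to their surroundings. A self-contained run of repeats can be missed, and its contents awarded to something else.

The fifty could therefore include a virus-only tandem array, probably unseen because it has only two host junctions and no separately visible focus. The reference would be too long, and I might tune a correct program until it gave the wrong answer.

So I'll test the reference next. Its breakpoint pair, lone focus and similar depths don't prove that there is one array. I'll request Southern blots from this passage, with a non-cutter for episomes and a single cutter to distinguish 7.9 kb units from junction fragments. Fifty times the junction fragments' share of viral signal estimates the alternating copies. I'll also ask for two-color fiber-FISH on about a hundred virus-positive fibers, with or without flanking signal. If the highest alternating counts agree with the blot, that becomes the number the software has to reproduce.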